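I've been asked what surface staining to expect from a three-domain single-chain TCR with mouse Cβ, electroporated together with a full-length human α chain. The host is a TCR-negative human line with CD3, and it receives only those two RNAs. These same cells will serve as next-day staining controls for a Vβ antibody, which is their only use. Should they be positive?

This resembles a test that forces a pairing by leaving out the preferred partners. Such a test misleads when its result is carried over to a setting where those partners compete. A lone α can make a single-chain receptor look badly prone to mispairing, whereas in T cells β would capture that α and supplied Cα would compete for the receptor.

But I'm carrying nothing over. The cells I measure are the cells we'll use, and they contain neither competitor. Nearly any lone α rescues these receptors, so I expect Vβ staining above background, at a level depending on the α. I'll electroporate as planned, stain beside cells given the single-chain receptor alone, and take the difference at face value.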